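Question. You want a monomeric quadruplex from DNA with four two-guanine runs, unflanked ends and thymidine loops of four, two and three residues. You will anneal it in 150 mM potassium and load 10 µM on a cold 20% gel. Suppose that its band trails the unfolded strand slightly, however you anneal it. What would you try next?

Model answer. Success is being judged by migration alone, which merges any species that happen to move alike. On sucrose gradients, for example, a particle possibly produced by cell lysis can pass for an unfinished ribosomal subunit. Here the band would pass for a dimer, and the desired product might be abandoned.

A two-tetrad monomer with anticlockwise lateral loops runs among multimers because of its topology, and these loop lengths tentatively suggest that fold. I would therefore count strands before redesigning anything. A monomer should show no hysteresis near 10 µM (295 nm, 0.2°C per minute), several of its eight imino peaks above 12.0 ppm, and immediate exchange in D2O. Because concentrated NMR samples can contain multimers scarce on the gel, I would also dilute DNA and potassium tenfold, separately, identifying monomer peaks by their relative growth.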